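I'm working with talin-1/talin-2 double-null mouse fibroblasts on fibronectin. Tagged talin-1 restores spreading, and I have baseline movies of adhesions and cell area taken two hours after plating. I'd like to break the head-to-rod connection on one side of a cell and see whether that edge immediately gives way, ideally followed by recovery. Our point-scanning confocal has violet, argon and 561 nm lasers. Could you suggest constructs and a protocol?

Build the connection from AsLOV2 and Zdk2. This noncovalent pair supports talin-scale forces for minutes in darkness and comes apart under dim blue pulses. PhoCl or PhoCl2c may look safer, but in talin you should not expect rapid collapse from either, even at roughly 300 times the intensity. The reason is unknown, and retraction under such strong light may simply be damage.

1. **Clone two chains.** Divide talin-1 after residue 447 to give head–mCherry–AsLOV2 and Zdk2–YPet–rod.

2. **Use V416L for the main experiment.** Reconnection between pulses can hide the effect, and this variant rebinds about threefold more slowly than wild type. Make a wild-type version for recovery, accepting that only some cells will collapse. Skip the fast-rebinding I427T.

3. **Establish rescue.** Your null cells should spread in darkness with both chains, but not with either alone.

4. **Record a baseline.** Use 514 and 561 nm. Keep the argon 488 nm line off because it activates AsLOV2.

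5. **Stimulate one side.** Deliver repeated 458 nm pulses, starting at about 3 mW/cm² with four scan iterations. If the edge barely responds, bring the pulses closer together without reaching exposures that affect controls.

6. **Control for light.** Repeat the same illumination with AsLOV2 containing C450A, L514K, G528A, L531E and N538E together. Those cells should not react.

7. **Confirm disconnection.** Track both colors and divide cell area by its baseline value. Expect the YPet rod to travel inward while the mCherry head remains, with collapse in tens of seconds. Adhesions on the unlit side should persist.

8. **Follow recovery.** Stop stimulating the partly illuminated wild-type cells and allow about 30 minutes.

If you later move the split, the phenotype may be milder. A break after residue 1973 mainly affects large peripheral adhesions. Try V416L with applied stress before deciding that any connection is unnecessary.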